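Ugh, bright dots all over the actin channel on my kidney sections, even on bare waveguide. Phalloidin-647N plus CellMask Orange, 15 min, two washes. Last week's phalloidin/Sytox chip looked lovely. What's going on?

Most likely it's the pairing of phalloidin with CellMask. On waveguide chips, the combination can leave dense spots of actin label on the surface, where excitation is strongest. That fits last week's clean chip. The mechanism is unclear, but it also happens with ATTO 565 phalloidin, so swapping the fluorophore may not help. CellMask Orange should barely be excited at 640 nm, so bleed-through is unlikely unless you have both lasers on.

For the next run, put adjacent sections on separate chips. Spin the stocks at over 10,000 g for five to ten minutes, pipette from the top and dilute freshly in filtered PBS. Stain one chip with phalloidin at about 1:100 and the other with CellMask at 1:2000, each for 15 minutes. Wash, then add Sytox to both for landmarks. Finish with three or four five-minute washes, never letting the surface dry. Avoid detergent, which would strip the membrane stain. CellMask also binds the chip, so illuminate through the waveguide until the background levels off before recording membranes.

To confirm the cause, compare the phalloidin chip with a co-stained one at identical settings. Use chips, since coverslips may behave differently. If dots persist without CellMask, suspect a deteriorated phalloidin stock, then a dirty chip or buffer. Try a fresh aliquot, remake the solutions, including the coating, and image the next chip before staining to reveal contamination or pickup residue.

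Today's chip is worth a few longer washes if you can lift the coverslip, although the dots may stay put. Exclude them as probable co-staining artefacts. Brush borders remain interpretable, but quantify actin on sections without CellMask.

Adjacent sections won't give fine colocalisation. If you need both signals in one section, try last week's recipe with fluorescent wheat germ agglutinin for outlines. Blocking with filtered 1% BSA for 15 minutes or staining sequentially may not prevent the dots, so check any of these against phalloidin alone.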